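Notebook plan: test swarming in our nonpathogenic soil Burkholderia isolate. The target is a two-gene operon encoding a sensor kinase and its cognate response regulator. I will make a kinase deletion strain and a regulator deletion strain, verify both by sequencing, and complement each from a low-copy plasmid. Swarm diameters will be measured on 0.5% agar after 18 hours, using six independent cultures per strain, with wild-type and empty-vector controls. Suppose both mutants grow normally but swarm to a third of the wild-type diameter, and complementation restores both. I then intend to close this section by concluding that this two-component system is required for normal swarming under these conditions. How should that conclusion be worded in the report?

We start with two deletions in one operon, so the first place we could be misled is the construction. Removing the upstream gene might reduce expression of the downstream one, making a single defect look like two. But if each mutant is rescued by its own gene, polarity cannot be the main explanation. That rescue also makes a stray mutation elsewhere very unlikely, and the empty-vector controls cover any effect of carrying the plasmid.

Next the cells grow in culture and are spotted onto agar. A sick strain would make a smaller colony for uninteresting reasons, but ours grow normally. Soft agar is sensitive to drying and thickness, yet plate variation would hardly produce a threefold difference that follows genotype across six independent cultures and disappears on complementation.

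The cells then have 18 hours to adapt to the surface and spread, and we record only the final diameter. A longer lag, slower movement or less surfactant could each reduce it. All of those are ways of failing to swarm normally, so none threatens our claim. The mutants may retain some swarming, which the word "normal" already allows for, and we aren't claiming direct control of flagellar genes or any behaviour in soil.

None of this establishes how a cell swarms when the whole system is absent. We have tied each defect to its deletion, but one strain still carries the kinase and the other the regulator. Could the surviving half be doing the damage?

It could in principle. Cognate partners help keep each other's signalling confined, and a lone kinase or regulator may exchange phosphate with other pathways. Putting the missing gene back would end that interference, so successful complementation looks the same whether swarming needs the system or merely suffers when it is split. Normal growth and more replicates cannot decide it either. We can't say that interference is occurring here, but our results would leave room for a mutant lacking both genes to swarm perfectly well.

We should write: "Under the conditions tested, each single deletion reduced swarm diameter to about one-third of wild type without a growth defect, and complementation restored swarming." The statement that the system is required should wait until we have measured a kinase–regulator double deletion in the same assay.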